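Water analysts naturally take a brown or cloudy Legiolert culture well to mean Legionella pneumophila. Other bacteria can produce the same change, however, so an outlet colonised by one can look like a Legionella hot spot until PCR identifies the growth. Any selection rule can admit strangers when it meets a new community.

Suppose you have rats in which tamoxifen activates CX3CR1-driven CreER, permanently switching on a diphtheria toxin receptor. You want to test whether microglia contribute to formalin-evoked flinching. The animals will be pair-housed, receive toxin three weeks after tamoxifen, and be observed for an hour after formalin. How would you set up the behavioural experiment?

One criterion is being trusted to single out a population in a new host. Anything else that meets it will be scored as the target.

| Water testing | Rat ablation |
|---|---|
| Changed well | CX3CR1 expression |
| Legionella | Microglia |
| Other bacteria | Possibly dorsal root ganglion macrophages |
| Inflated count | Overstated microglial role in pain |
| PCR of wells | Staining of each tissue |

The match is incomplete, because staining afterwards cannot correct a flinch score. You need a time when only the intended cells are missing.

In mice, ganglion macrophages are ablated despite the three-week wait, so day-1 testing probably confounds them with microglia. Their numbers recover by day 3 after the last dose, while spinal microglia remain scarce. In rats, both the problem and the window are suspicions to check.

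Collect tissue before toxin and on days 2, 3 and 4, using about six animals per point. Count microglia in dorsal horn and macrophages in ganglia and paw skin. Test on the earliest day, if there is one, when peripheral counts approach control and spinal counts stay low. Repeat the staining in tested rats, because a reduction confined to formalin's second phase does not establish which cells were lost.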